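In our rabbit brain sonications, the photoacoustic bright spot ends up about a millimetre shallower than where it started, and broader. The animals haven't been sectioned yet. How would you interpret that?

My best bet is that the focus has coagulated and heating is spreading towards the transducer, assuming it fires from above. Coagulated tissue absorbs more ultrasound and scatters more light, both of which favour a shallower signal, while conduction broadens it. In brain near 780 nm, the core can dim, so the bright spot may mark the lesion's upper edge.

1. Replay the frames. Gradual migration with stationary landmarks supports lesion growth.
2. Coagulation doesn't always dim the signal, so plot the original focus and shells around it. A rise then fall during sonication suggests coagulation.
3. Check the brain surface and vessels. If they moved too, suspect swelling, motion or sound speed changes, and register the frames.
4. Look for abrupt jumps or flicker, which suggest bubbles and call for lower power.
5. Compare images after cooling, since a persistent change suggests damage.

When you section, cut along the beam axis and measure the lesion's top and bottom against both spot positions. TTC on fresh slices avoids fixation shrinkage.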